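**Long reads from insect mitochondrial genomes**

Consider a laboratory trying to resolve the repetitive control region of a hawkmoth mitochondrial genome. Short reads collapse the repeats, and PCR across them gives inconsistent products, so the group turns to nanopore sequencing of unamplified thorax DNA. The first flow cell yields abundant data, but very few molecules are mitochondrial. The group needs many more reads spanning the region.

Whatever the sequencer, a library reflects the fraction from which it was made. It is tempting to assume that 1,000 × g removes the nuclei and that whatever sediments next is mitochondrial. In moth thorax, considerable nuclear DNA escapes the first spin, perhaps as small or broken nuclei, although the cause is unproven. A subsequent 6,000 × g pellet consequently offers no gain over whole tissue.

The solution uses three spins, each lasting 10 minutes at 4 °C. Clear a homogenate made in cold buffered sucrose at 1,000 × g. Centrifuge the supernatant at about 6,000 × g to dispose of nuclear material. Then move the liquid to a fresh tube and recover mitochondria at 13,000 × g.

The middle force must be established for each species. Test 2,000, 4,000, 6,000 and 8,000 × g in parallel, measuring mitochondrial and single-copy nuclear targets in both pellets by qPCR. Favour the highest final ratio that meets the library's input requirement, which can be substantial for nanopore work. Confirm read share and length in a pilot, since qPCR can overstate the benefit.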